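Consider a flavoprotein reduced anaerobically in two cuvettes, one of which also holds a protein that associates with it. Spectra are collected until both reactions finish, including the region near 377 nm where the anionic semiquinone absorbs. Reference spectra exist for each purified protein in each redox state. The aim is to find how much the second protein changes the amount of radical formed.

After accounting for other species, radical concentration c contributes Δε × l × c, where Δε is the free semiquinone-minus-oxidized coefficient and l is path length. If binding removes absorbance D, the signal becomes Δεlc − D. Free-protein fitting therefore gives approximately

c(apparent) = c − D/(Δεl).

Thus apparent yield can fall while true yield rises. Two unknowns require separate measurements. Estimate D by mixing preformed semiquinone with partner at working concentrations and subtracting the result from their dilution-corrected summed spectra, confirming that no radical disappears. Obtain c by calibrated, nonsaturating electron paramagnetic resonance, with and without partner, and report those counts.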